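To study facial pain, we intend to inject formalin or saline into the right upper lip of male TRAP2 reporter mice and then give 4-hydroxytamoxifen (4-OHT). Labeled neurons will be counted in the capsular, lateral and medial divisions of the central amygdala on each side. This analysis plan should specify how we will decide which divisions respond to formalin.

Both groups will receive 4-OHT at five hours. Dosing near peak Fos risks tagging cells activated by any injection, as saline does at two hours in male TRAP1 hind paw experiments. For our preparation, formalin exceeds saline in all three right-side divisions at four to five hours, so we will start there, although an advantage over earlier dosing is unproven. The left side responds little. Since even sparse saline labeling favors the capsular division, we will call a division responsive only when formalin exceeds time-matched saline, using mice as replicates.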